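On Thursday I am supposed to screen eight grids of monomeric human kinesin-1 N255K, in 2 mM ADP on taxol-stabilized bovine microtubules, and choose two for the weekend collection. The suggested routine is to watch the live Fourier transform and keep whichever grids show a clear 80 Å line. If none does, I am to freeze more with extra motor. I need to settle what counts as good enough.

I should expect a faint line even from usable grids. This mutant gives one while looking about as coated as wild type, though that similarity is an unmeasured one.

So I'll image wild-type and bare controls with the same settings, skip disrupted microtubules, align segments and sum equally many from each. Density outside the wall will be my criterion, allowing for some fading if heads move. I'll also check that the motor pellets with microtubules, and stays soluble alone, in my ADP buffer.

Why would a coated microtubule give a weak line? The line needs heads that repeat regularly, and these probably shift about or point in different directions. Their shaggy look in ADP fits, and coarse maps suggest a weakened or lost microtubule contact. Damaged lattices or slightly fewer heads may play a part.

If the sums are sparse but the motor binds, I'll rework the freezing. If they approach wild type, I'll collect on the best two grids, expecting limited resolution, and follow up the disorder.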